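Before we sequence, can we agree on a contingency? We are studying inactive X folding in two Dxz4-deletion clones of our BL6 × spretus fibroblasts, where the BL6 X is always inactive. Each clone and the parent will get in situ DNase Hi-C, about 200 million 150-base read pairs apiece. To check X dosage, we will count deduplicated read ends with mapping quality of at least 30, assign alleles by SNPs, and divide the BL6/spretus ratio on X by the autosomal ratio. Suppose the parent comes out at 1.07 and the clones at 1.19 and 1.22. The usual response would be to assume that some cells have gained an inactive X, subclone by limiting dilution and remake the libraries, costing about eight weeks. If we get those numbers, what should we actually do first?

Let's see what those numbers would mean if they were dosage. Relative to the parent, your clones are up by about 11% and 14%, which would require roughly that percentage of cells to carry an extra inactive X. A gain in the founding cell would have nearly doubled the ratio, so you would need later gains, or losses from such a founder, reaching similar levels in both clones. That can happen in cultured fibroblasts, but a shared shift also points towards the shared deletion.

Counting noise won't explain it at 200 million pairs. Reference bias favours BL6, but it should be largely the same in parent and clones, and you have normalised to autosomes. Removing Dxz4 itself takes away very little sequence and would lower the BL6 count. An autosomal imbalance could move your denominator, but it would take several whole-chromosome changes to move it this far.

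What I can't dismiss is the assumption that Hi-C reads count DNA molecules evenly. To be counted, a site must be cut by DNase in fixed chromatin, ligated and recovered, and those steps depend on accessibility and packing. Your BL6 X is always the inactive one, so the allelic ratio is also a comparison of inactive with active chromatin. Autosomal normalisation cannot correct a change specific to that chromosome, and you have deleted an element that organises its folding. A more accessible inactive X could yield more reads at unchanged copy number. That is only a candidate explanation, but if it is right, eight weeks of subcloning would return the same ratios.

So I would agree now to measure copy number independently before subcloning anything. Freeze cells from the same harvests as the libraries, and if you get those ratios, run allele-specific droplet digital PCR on purified genomic DNA from all three lines, using several X loci outside the deletion and enough replicates to resolve a 10% difference. That takes days. If the clones match the parent, keep the libraries and analyse them with allele-specific coverage normalisation. Subclone only if the DNA confirms the excess. I'm confident the Hi-C ratios alone would not establish a gain, and less sure that accessibility will prove to be the cause.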